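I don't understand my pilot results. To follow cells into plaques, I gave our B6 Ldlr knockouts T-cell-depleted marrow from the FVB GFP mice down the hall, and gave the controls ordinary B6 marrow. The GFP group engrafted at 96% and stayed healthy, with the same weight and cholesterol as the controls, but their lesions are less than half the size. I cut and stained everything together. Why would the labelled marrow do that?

The likeliest cause is the FVB background rather than the GFP. FVB is H-2q and B6 is H-2b, so you made fully allogeneic chimeras and compared them with syngeneic controls. T-cell depletion explains why they stayed healthy, but their plaque leukocytes now come from an atherosclerosis-resistant strain, and their T cells developed across an MHC mismatch. Either could shrink lesions without changing cholesterol. An effect of the transgene itself is a distant second.

Keep the donor strain the same in the groups you compare. I'd repeat with a B6 reporter such as UBC-GFP, using GFP-negative littermates as control donors and preparing both marrows identically, including any depletion. About 5 million cells per recipient is plenty. Check GFP in blood monocytes at four to six weeks, before starting the diet. B6 CD45.1 donors are a good alternative if your readout is flow cytometry.

A strain's resistance doesn't always transfer with its marrow, so before settling on the cause, check it with a group given non-transgenic FVB marrow. Small lesions there would implicate the background, whereas control-sized lesions would point to the transgene or the pilot's marrow preparation.

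Your existing sections are still useful for working out the imaging. Plaques autofluoresce in green, so try anti-GFP with a far-red secondary, using your B6 controls to set the background.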